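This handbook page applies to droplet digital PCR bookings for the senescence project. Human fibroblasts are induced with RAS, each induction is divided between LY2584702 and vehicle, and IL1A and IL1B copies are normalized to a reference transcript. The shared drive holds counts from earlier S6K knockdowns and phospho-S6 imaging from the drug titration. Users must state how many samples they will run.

None of the stored data measures cytokines under the drug.

1. Treat the imaging only as proof of drug activity. LY2584702 suppresses phospho-S6 but barely lowers these transcripts, while either single knockdown lowers cytokines and barely alters phospho-S6.

2. Assume a 20% reduction, or 0.32 log2 units, because knockdown counts would overpromise. This is a guess based on thin evidence.

3. Pilot the drug to estimate s, the standard deviation of paired log2 differences, since precise counting cannot remove culture variation.

4. Book 9.5(s/0.32)² + 3 pairs, which gives about 80% power at two-sided α = 0.025.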